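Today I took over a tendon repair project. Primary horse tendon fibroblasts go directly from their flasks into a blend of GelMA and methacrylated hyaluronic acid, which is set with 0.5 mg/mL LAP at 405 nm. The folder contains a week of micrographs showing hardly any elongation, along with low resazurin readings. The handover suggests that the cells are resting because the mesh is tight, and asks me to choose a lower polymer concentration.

I should check survival and pilot an N-acetylcysteine pretreatment before changing the blend. Half the cells will get 5 mM, diluted from a neutral stock, for two hours at 37 °C. Both halves will then get three PBS rinses, followed by harvest and prompt, identical curing. Removing the free antioxidant matters because it can inhibit polymerization.

My reason is that roundness and weak metabolism fit death as well as rest. Pancreatic stellate cells can die from light-activated LAP at a fifth of our concentration, presumably from radicals. Preloading rescues some of them and lets them build networks in GelMA within a week. Diluting our polymer would leave that chemical exposure in place.

Horse fibroblasts, this blend and this much LAP are all outside the established conditions, so I need my own evidence. I will run live/dead staining on days 1 and 7, and expose cells without gel to LAP, light, both or neither. If the embedded cells prove alive but still round, loosening the mesh becomes the sensible next move.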